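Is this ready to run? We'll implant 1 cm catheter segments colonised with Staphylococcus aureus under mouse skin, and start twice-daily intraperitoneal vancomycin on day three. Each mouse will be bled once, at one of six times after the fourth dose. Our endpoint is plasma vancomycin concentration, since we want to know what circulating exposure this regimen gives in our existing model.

Cumulative blood loss often troubles such designs, but you sample each animal only once. What catches my eye is the enclosed target, because material that an agent struggles to enter can look unresponsive. Coarse cellulose can likewise withstand acid digestion, probably through slow penetration. Subcutaneous tubes lack flow and become choked with tissue and immune cells, probably shielding bacteria and making active antibiotics seem ineffective. Efficacy studies therefore call for pieces split lengthwise and placed lumen-down.

Your tubes may well become blocked too. But that misleads only when survival inside them is used to judge the drug. You are measuring concentration in plasma, which you sample directly, and you want its value in the model as it stands.

Go ahead with whole segments, record the exact dosing and bleeding times, and build your concentration curve as planned.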